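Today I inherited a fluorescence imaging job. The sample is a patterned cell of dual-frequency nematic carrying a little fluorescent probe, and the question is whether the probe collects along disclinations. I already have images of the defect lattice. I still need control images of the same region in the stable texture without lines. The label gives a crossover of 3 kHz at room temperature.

These lattice images arise because an energy barrier traps the lines in a metastable arrangement. Low-frequency voltage can align the surrounding material without erasing that arrangement, so lines could reappear in my control. I will instead glide from 9 kHz to 1 kHz at roughly 8 Vrms, taking tens of seconds, so that fluctuations around crossover tear up the lattice. I will remain at 1 kHz until alignment is largely vertical and the lines are gone, then turn it off. Reliability is unmeasured, so I will check the relaxed region each time.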